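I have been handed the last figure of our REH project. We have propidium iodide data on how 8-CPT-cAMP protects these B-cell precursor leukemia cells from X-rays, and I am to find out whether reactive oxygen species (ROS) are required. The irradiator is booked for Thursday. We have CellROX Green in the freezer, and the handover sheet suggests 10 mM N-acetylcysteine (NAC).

The choice of scavenger matters most, and I will replace NAC with ascorbate. REH cells tolerate NAC alone, but at 10 mM with 8-CPT-cAMP I should expect a third or more to die without any radiation. I could easily mistake that for lost protection. Showing that NAC lowers ROS would not help, since ascorbate scavenges without this killing, and lower NAC doses are not known to be safe.

My plan is as follows.

1. Before Thursday, I will test vehicle, agonist, ascorbate and the combination in unirradiated cells. If the combination kills clearly more than either component, I need another scavenger. Background subtraction will not save it.
2. For the main run, I will seed 4 × 10⁵ cells/mL and give 100 μM ascorbate for one hour.
3. I will add 100 μM 8-CPT-cAMP, wait 45 minutes and deliver 10 Gy, which should kill about a third of otherwise untreated cells. All four treatments get unirradiated partners.
4. Two hours after irradiation, I will read CellROX Green. My control is 25–50 μM hydrogen peroxide for 30 minutes, with and without ascorbate. Quenching peroxide does not prove that ascorbate suppresses the ROS from my treatment, so I must check that too.
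5. At 24 hours, I will read propidium iodide uptake, looking at the unirradiated combination first.

If that sample is healthy, I will calculate radiation-specific killing as 1 − (irradiated viability / matched unirradiated viability). Protection is the drop in this value caused by the agonist, worked out with and without ascorbate.

If ROS and protection both fall, dependence is supported, and I will confirm it with a second compatible scavenger. If ROS falls while protection holds, that argues against dependence. If death overshoots radiation alone, I will suspect a toxic interaction.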